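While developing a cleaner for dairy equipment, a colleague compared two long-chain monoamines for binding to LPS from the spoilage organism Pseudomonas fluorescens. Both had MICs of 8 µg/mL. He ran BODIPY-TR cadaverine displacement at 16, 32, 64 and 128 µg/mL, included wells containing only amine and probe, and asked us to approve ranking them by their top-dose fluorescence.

Fluorescence grows as probe leaves LPS, but can shrink again, probably when amine–LPS micelles collect it. That reversal can begin around twice the MIC, even below the critical micelle concentration, so all his doses could understate binding. His controls lack the LPS needed to reveal it. He should rerun at 1, 2, 4 and 8 µg/mL, since even 2 may displace plenty, and compare rising responses at equal molarity. The window is unconfirmed for this LPS, so a preliminary titration from 1 to 32 µg/mL should check where the signal turns.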